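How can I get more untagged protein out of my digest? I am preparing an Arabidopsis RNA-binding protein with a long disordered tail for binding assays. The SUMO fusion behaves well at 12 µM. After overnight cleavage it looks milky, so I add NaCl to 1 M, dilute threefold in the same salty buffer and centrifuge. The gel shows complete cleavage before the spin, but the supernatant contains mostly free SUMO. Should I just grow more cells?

Look in the pellet first, because you are probably spinning out condensed protein. Some condensates, such as those of yeast Edc3 and Pat1, withstand salt and glycerol but dissolve in arginine. They also form below 1 µM, so your dilution to 4 µM may achieve little. The overnight wait makes matters worse, as older condensates need more arginine and may become unrecoverable.

Keep most of your stock tagged and cleave a small portion at 12 µM. Within an hour of clouding, give aliquots 0, 50, 100, 250, 500 or 750 mM arginine adjusted to pH 7.5, keeping protein concentration equal. Include salt and glycerol tubes. Check for droplets under a microscope, spin, and divide each supernatant's cleaved band intensity by that of an equal volume of unspun sample.

Choose the lowest concentration giving a ratio near one. If the protease works in it, cleave in that buffer, and keep the arginine through purification. The evidence covers only a few yeast proteins, so trust your own screen, and compare binding with protein that never condensed.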